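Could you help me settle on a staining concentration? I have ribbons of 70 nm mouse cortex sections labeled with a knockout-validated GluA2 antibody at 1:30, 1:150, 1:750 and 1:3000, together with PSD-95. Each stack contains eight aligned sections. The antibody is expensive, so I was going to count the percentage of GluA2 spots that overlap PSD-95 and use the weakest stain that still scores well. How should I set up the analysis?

Base the choice on how many synapses you detect per cubic micrometer. With the detection below, your overlap percentage will probably hold roughly steady across the series, because synaptic and nonsynaptic spots vanish together. Your weakest stain could score well while missing half to nearly nine tenths of the synapses found by the strongest.

1. Transform each channel to p = Φ((intensity − mean)/SD), using its own image statistics, where Φ is the standard normal cumulative distribution.
2. Multiply probabilities over 0.2 × 0.2 µm, requiring signal in two consecutive sections.
3. Combine GluA2 and PSD-95 probabilities within 0.2 µm. Try a cutoff of 0.9, inspect a small region, then lock it.
4. Divide detected synapses by volume for density, and by GluA2 puncta for synaptic fraction.
5. Dilute only as far as density holds, unless the fraction improves substantially.

The fraction becomes your main score if you later compare GluA2 antibodies. Its stability rests on a few dilution series, so plot both measures for yours, and distrust small peaks.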